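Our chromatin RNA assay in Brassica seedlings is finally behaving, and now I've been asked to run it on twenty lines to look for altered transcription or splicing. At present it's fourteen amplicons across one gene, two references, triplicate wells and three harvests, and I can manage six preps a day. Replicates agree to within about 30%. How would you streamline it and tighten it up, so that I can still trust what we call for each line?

I would cut to five amplicons, keep all three harvests and both references, and confirm hits independently. Agreement within 30% is respectable for chromatin RNA, and most of that scatter probably comes from harvests and preps, so extra wells will buy little.

- Choose amplicons from your existing data. Take one near each end of the gene for nascent RNA level, a spliced and unspliced pair for the most informative intron, and an unspliced assay for a second intron. Unspliced assays should cross an exon-intron boundary, since internal ones also count any excised intron left on chromatin. Keep those with 90 to 110% efficiency and single melt peaks.
- Run five lines plus wild type each day. That makes four days per harvest and 72 preps over twelve days. Reshuffle the groups each harvest so that a bad day cannot masquerade as a phenotype.
- Harvest each replicate together, at the same age and time of day, with randomised growing positions. Freeze equal weights, including spares, after checking once that frozen tissue behaves if you normally use fresh.
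- Use duplicate wells, repeating pairs more than 0.5 cycles apart. Six samples and seven assays take 84 wells, leaving room for a no-RT per sample, water controls and a pooled cDNA calibrator.
- Keep RNA input, wash times and reagent lots constant, and watch the difference between your references, since a shift flags a poor prep or an affected reference.

Analyse on the Cq scale with line and prep day in the model, using a pooled variance and Dunnett's comparison with wild type. Judge splicing by the unspliced to spliced ratio, which cancels loading error. Signals rising together with an unchanged ratio suggest increased transcription.

Set your calling rules beforehand. With this scatter, twofold changes should usually stand out, but 1.5-fold changes will often be missed, so report confidence intervals for negative lines too. Take anything shifted about 1.5-fold or more, in the same direction in every harvest, into three fresh harvests with all fourteen amplicons, and call it only if it repeats. If a hit shifts evenly along an intron, check its splicing ratio and tile that intron in total RNA before calling it transcription alone, as slowly degraded excised introns may mask faster splicing in chromatin.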